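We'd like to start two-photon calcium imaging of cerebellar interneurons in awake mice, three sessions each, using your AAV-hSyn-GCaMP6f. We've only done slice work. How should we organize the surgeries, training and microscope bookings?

I'd do one combined surgery per mouse and book the microscope first, since expression and toxicity set your imaging window. Pilot two mice, then stagger batches of three or four.

1. Beforehand, secure animal approval, learn the surgery from someone who does it routinely, test the wheel and clamp under the objective, and handle the mice.

2. On day 0, inject, then fit a 3 mm window and headplate over lobule V/VI, avoiding the transverse sinus. Start near 10¹² vg/mL, with 50 to 100 nL at each of two or three sites, 150 to 250 µm deep. Compare two dilutions in the pilot. Allow two mice per day.

3. Give a week for recovery, with analgesia and daily checks. Take brief pilot stacks every two to three days from day 3, if the mice are well. Undiluted hSyn-D3cpv can damage these cells within a week, though diluted GCaMP6f may allow much longer.

4. On days 7 to 14, build head fixation from 10 to 45 minutes.

5. Around day 14, book 30 minutes per mouse to check expression and clarity.

6. If pilot cells stay healthy, record around days 17, 20 and 23. If axons bead or somata swell, schedule later batches to finish two to three days before that point, fitting headplates and training before injection if necessary. Book 90 minutes per mouse plus a spare slot weekly. Start at 920 nm, 30 Hz and 20 to 50 mW, and record wheel speed.

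Expect to lose some early preparations, and save a vessel map and reference stack in session one so you can find the same cells again. If regrowth proves troublesome, inject two weeks before fitting the window, provided the cells last long enough.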